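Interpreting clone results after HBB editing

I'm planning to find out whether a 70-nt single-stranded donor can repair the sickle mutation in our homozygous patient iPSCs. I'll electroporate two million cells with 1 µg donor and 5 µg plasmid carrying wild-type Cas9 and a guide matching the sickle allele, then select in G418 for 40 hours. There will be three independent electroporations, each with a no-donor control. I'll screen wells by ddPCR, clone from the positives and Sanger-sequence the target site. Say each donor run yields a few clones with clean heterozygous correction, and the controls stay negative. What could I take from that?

You could conclude that the 70-nt donor can repair the sickle mutation in these iPSCs, and that it does so reproducibly under your conditions. The clones have one corrected allele and one remaining sickle allele, which is the sickle-trait genotype at HBB.

The starting cells are homozygous, so the normal sequence must have been newly acquired. Its appearance in all three donor runs and none of the no-donor controls points to donor-templated repair, and argues against spontaneous reversion, copying from the related HBD gene or ddPCR background. Sanger sequencing of the clones confirms the change by a second method, and a clean trace with both bases at the sickle position shows no local indels in the amplified alleles.

Might Cas9 also have cut elsewhere? It might, and that would matter when choosing clones for functional studies or therapy. However, a mutation at another locus would not create the precise, donor-dependent base change you sequenced at HBB, so it does not weaken the answer to your question.

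Report this as successful monoallelic correction in three independent electroporations, giving the number of corrected clones from each. Because you selected with G418 and cloned from positive wells, the proportion of corrected clones describes your recovery after enrichment, rather than the editing rate in the original two million cells.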